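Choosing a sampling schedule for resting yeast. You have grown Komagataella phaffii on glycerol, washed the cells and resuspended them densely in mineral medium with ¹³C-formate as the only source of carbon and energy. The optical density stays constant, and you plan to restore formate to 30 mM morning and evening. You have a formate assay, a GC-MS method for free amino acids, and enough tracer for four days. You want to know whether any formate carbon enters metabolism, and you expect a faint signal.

Harvest at about 24 hours, while the cells are still consuming formate. If you can take more samples, add one at 2 hours to identify entry points and a later one to detect any decline.

Running all four days can understate assimilation, because free metabolites turn over and can lose label despite refeeding. The likely cause is starvation. Oxidising formate yields only one NADH, while assimilating it costs ATP and reducing power. Once assimilation stalls, unlabelled carbon from existing biomass dilutes the pools. Expect lower enrichment in most of them by the third day, although methionine may hold up. Do not borrow a schedule from methanol, which yields up to twice the NADH.

1. Start parallel cultures with unlabelled formate and treat them identically.
2. Measure residual formate at every top-up, roughly every 5 to 12 hours. Calculate consumption as (concentration after the previous feed − current concentration) / (elapsed time × cell density). If this rate drops sharply before the planned harvest, harvest then.
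3. Quench in 60% methanol at about −27 °C, filter quickly, and extract in hot 75% ethanol.
4. Correct peak areas for natural isotopes other than the metabolite's own carbons, then divide each isotopologue's area by their sum.
5. Keep only fragments whose controls match theoretical distributions within 5%. Labelling is the control's M+0 fraction minus the sample's, and it must exceed both the measured control error and replicate scatter.
6. Examine serine and methionine first. Label in fragments lacking the carboxyl carbon supports direct incorporation, whereas carboxyl-only label can come from refixed ¹³CO₂.

The evidence for this timing is limited, and starvation is an inference. Treat 24 hours as a starting point and use a late sample to measure your own loss. Other precultures may shift the timing, and the decline need not apply to growing cells, cells with another energy source, or protein-bound amino acids.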